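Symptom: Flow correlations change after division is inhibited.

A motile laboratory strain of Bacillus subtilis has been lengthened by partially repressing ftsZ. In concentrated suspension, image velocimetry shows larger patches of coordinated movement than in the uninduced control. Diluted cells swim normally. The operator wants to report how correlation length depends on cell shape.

Action: Exclude adhesion before crediting shape, because attached cells also move together and dilution hides the problem. In E. coli, cephalexin elongation can greatly boost Antigen 43 aggregation, which calls for Δflu. Genetic elongation in Bacillus needs its own test.

Compare clumping microscopically at your maximum concentration and duration. If there is none, proceed. Otherwise, identify this strain's adhesive factor and remove it for both lengths. Check that short mutants preserve parental collective motion and chemotaxis, and that long mutants remain separate and swim properly. Length alone need not strengthen collective flow.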